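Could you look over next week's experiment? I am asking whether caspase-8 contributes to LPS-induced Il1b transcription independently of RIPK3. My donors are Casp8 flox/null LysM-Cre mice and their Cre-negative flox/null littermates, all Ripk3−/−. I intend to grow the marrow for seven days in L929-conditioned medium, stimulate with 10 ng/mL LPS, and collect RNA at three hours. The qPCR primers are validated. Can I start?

Yes, go ahead. Flox/null marrow in L929 medium is a concern when necroptosis is intact, because early caspase-8 loss may kill progenitors and favor undeleted cells. That is when flox/flox donors and 100 ng/mL recombinant M-CSF are worth piloting, although labs report uneven success. Your mice all lack RIPK3, so that death pathway is already closed, and the null allele simply makes deletion easier. Use one L929 batch for both groups, run the usual PCR and immunoblot on the finished macrophages, and report the result as applying to a Ripk3-deficient background.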